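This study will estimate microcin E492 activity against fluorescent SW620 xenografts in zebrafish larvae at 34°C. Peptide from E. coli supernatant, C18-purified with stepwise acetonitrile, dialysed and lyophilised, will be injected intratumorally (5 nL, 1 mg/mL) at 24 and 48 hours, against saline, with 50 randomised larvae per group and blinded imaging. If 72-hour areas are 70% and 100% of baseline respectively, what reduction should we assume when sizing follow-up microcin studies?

The main thing to weigh is whether something else in the preparation could shrink the grafts, since saline doesn't control for material carried over from E. coli. Stepwise C18 elution won't give perfect purity, but it removes much of the unrelated protein, and dialysis and lyophilisation remove most small metabolites and solvent. Each injection contains only 5 ng of material, so a contaminant at a few percent would have to produce much of the effect at roughly 0.1 to 0.3 ng. Ordinary laboratory E. coli proteins are unlikely to do that. Endotoxin is the best candidate, because it can survive purification and recruit innate immune cells, but zebrafish are comparatively insensitive to it, and a trace is more likely to contribute a little than to explain the whole difference.

The microcin itself is a much more economical explanation. It is a pore-forming peptide with known activity against some human tumour cells, and 1 mg/mL is roughly 125 micromolar if the material is mostly peptide. Delivered directly into the graft, that leaves room for considerable dilution. A matched preparation from a non-producing strain would strengthen the attribution in the follow-up, but I wouldn't discount the estimate for its absence.

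You might also wonder whether needle injury or poor growth at 34°C accounts for the shrinkage. Both groups share those conditions, and the saline grafts hold their area, so these would need to affect the treated larvae selectively. There is little reason to expect that.

I would assume a 30% reduction in fluorescent tumour area relative to saline at 72 hours, calculated as 1 − 70/100. Use that with the observed between-larva variability when sizing studies with the same preparation method, dose and schedule, keeping area as the endpoint.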